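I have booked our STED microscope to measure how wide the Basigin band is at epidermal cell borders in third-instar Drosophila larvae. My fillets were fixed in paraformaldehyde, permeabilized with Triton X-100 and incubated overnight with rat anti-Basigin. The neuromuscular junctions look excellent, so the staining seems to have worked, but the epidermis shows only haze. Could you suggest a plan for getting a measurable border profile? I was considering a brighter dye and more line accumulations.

Change when you add the antibody before you change the imaging. Fixing first can leave epidermal Basigin undetectable while neurons and neuromuscular junctions stain well, so your junctions cannot vouch for the epidermis. A brighter dye will not help where the primary has not bound.

Cover fresh, unfixed fillets with rat anti-Basigin, starting at 1:100 in detergent-free saline, for 15 minutes at room temperature. Give them three 3-minute PBS rinses, then fix immediately in 4% paraformaldehyde for 18 minutes with gentle shaking. Use Tween-20 for permeabilization, blocking, secondaries and washes, trying 0.3% initially. This antibody reportedly needs Tween instead of Triton, although that swap alone will not restore the borders.

Before your STED session, image these beside fixed-first and no-primary fillets at identical confocal settings. Look for outlines that overlap a Coracle counterstain, and adjust the dilution on those outlines.

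Treat the widths cautiously, because antibodies can cluster proteins on living cells. Check the distribution against Basigin GFP protein traps, and remember that you are labeling only the accessible surface pool.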